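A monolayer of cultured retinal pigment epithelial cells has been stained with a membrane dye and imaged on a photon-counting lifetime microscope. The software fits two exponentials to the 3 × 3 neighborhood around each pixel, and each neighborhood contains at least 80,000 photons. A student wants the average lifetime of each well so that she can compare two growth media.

Photon arrivals follow a₁exp(−t/τ₁) + a₂exp(−t/τ₂). If a fraction p of N photons arrives late, the tail's relative counting error is 1/√(Np). Sparse tails may explain why neighborhood fits give shorter lifetimes than whole-cell fits in dim retinal recordings.

Here N is at least 80,000, so even a 1% tail holds 800 photons. Keep the neighborhood fits, compute τm = a₁τ₁ + a₂τ₂ with a₁ + a₂ = 1, and average each well. Findings vary between laboratories, so confirm agreement by refitting one image's summed cell histograms.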